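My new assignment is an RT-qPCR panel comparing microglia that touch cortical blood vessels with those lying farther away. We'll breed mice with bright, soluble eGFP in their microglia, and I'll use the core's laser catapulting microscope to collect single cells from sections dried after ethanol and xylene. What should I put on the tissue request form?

I nearly wrote "fixed", but that generally means less RNA and worse RNA, while ordinary frozen tissue tends to look dim. Unfixed, sucrose-treated cortex keeps bright microglia identifiable after xylene, with section RNA integrity (RIN) above 8. The sucrose perhaps conserves fluorescence. I need to see this with our mice and optics, on completely dehydrated, dried sections, before considering fixative. I'll request one brain, perfused with RNase-free PBS then 20% sucrose, soaked overnight in 30%, and frozen in −40 °C isopentane. If cells are clear and RIN reaches about 8, I'll order the rest that way.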